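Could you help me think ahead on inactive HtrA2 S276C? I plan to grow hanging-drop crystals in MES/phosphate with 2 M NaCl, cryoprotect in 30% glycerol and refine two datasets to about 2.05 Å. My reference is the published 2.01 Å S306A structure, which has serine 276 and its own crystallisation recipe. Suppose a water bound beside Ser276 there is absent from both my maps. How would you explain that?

A serine hydroxyl anchors water well. Cysteine replaces it with a bulkier sulfur that makes longer, weaker hydrogen bonds, so it can both loosen the water and crowd its site. Resolution would not explain the loss, because 2.05 and 2.01 Å data should show a well-ordered water about equally well.

Could the different crystallisation recipe be responsible? Salt, pH and glycerol do rearrange loosely held surface waters and those at crystal contacts, but waters held by several protein hydrogen bonds usually persist across conditions. For the recipe to be the cause, you would expect broader changes in nearby waters, or a new lattice contact or bound solute at this spot. You will see any of those when you superpose the models. Without them, a selective loss beside the very atom you changed points strongly to the substitution. The reference's S306A change is at a separate site, the catalytic serine.

I would explain the missing water as a local consequence of S276C: the thiol no longer supports the water-mediated hydrogen bonding that Ser276 provided.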